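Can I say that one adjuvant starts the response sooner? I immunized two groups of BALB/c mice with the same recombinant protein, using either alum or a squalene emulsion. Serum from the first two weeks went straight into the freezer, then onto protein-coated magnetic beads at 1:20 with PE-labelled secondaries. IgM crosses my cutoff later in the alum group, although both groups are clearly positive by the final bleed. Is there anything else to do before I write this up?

Best answer: Check those early negatives first. Your serum probably contains active complement, which can interfere with secondary antibody binding and cut the signal to roughly a half to a tenth. A smaller response can then look like a later one, while your strong final bleeds stay positive. Extra dilution helps with plentiful IgG, but faint IgM can stay invisible throughout the series.

Take early, final and preimmune sera from both groups, and give half of each undiluted sample a single 30-minute incubation at 56°C. Run the halves side by side in twofold steps from 1:20 to 1:160. A heated-to-unheated fluorescence ratio clearly above that of preimmune serum points to interference.

Labs disagree on how much this helps, so let your own comparison decide. If weak samples stand out better, retest both groups heated, probably at 1:20. Background can rise too, so recalculate each isotype's cutoff from about 25 negatives heated and diluted the same way, using their mean plus three standard deviations. Then compare onset again.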